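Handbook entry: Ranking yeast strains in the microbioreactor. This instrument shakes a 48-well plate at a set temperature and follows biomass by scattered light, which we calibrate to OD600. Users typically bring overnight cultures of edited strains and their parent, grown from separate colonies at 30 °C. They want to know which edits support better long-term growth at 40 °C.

The customary single run can miss a good edit, because heat benefits may stay hidden for a day or two.

1. Reseed each lineage into a fresh 40 °C plate at OD600 0.1 every 24 hours, because saturated cells barely divide. Transfer 0.1 × final well volume / measured OD600.
2. Continue for about seven passages, because early ties settle nothing.
3. Plot each day's endpoint and extend the series if it drifts, because the delay is uncertain.
4. Rank strains by their stabilised 24-hour densities, because these reflect sustained growth.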